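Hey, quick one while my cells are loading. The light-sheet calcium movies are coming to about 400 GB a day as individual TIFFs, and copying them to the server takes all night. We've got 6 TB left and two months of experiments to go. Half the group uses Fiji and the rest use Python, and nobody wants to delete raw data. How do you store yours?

I'd store each movie as losslessly compressed, chunked OME-Zarr, and order more storage now. Your 6 TB is 15 imaging days, and two months will produce 16 to 24 TB. Compression typically gives around twofold, so you'd still need 8 to 12 TB.

1. Test one typical movie today. Convert it with bioformats2raw or Python, using Blosc with Zstd and shuffling, and check the size and conversion time. Have someone open it in Fiji through the N5 plugins or MoBIE, and someone else with zarr and dask.
2. Keep the file count down, since per-file overhead is probably slowing your copies. Aim for chunks of roughly 16 to 64 MB, or use sharding if everyone's readers support it.
3. Convert on a local SSD after each session, then transfer automatically with rclone or multithreaded robocopy. Gigabit Ethernet should move 400 GB in a little over an hour. Time one large file, and if it's well below 100 MB/s, ask IT to check the network and disks.
4. Have the script confirm that the pixels match exactly, save the acquisition metadata and checksum the transfer. Agree as a group that this verified copy is the raw data, so removing the TIFFs loses no measurements.
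5. Ask for about 15 TB more, plus a separate backup. If IT is slow, two 20 TB drives holding duplicate copies will tide you over. Only clear the TIFFs once two verified copies exist.

If Zarr annoys the Fiji users, compressed OME-TIFF in BigTIFF format is a good alternative, especially for single-plane movies, although it's slower for browsing huge volumes. Check whether your acquisition software can write that or HDF5 directly, as it could save you converting at all.

Watch the processed copies too, because one motion-corrected version of everything can more than double your usage, particularly as 32-bit floats. Keep the transforms, ROIs, traces and code, and regenerate the rest.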